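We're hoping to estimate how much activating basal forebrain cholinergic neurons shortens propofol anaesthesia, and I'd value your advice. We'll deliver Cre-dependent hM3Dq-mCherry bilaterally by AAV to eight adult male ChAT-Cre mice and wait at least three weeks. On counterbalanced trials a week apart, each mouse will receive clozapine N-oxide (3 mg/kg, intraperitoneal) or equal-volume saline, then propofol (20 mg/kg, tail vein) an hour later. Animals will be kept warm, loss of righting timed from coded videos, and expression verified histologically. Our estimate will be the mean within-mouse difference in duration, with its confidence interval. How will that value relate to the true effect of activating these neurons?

If this study gave you a wrong answer despite good histology, counterbalancing and coded scoring, the step I'd trace it to is the injection of clozapine N-oxide. Every mouse expresses the receptor, so the saline comparison measures neuronal activation plus anything the ligand does by itself. Mice convert a little of it to clozapine, which is sedating and would be present an hour later. The likeliest bias is therefore longer anaesthesia, masking some of the shortening you expect.

How large would that need to be? Your propofol bolus should abolish righting for roughly several minutes, so a ligand effect approaching a minute could seriously distort the estimate. However, only a small fraction is converted, and 3 mg/kg should give a clozapine exposure well below that of an overtly sedating dose. Recovery from a bolus is also driven largely by rapid redistribution, with brain concentration falling steeply, so a slight change in sensitivity moves waking only a little. I'd expect any shift to be smaller than the uncertainty from eight mice and variable tail-vein injections, although your design cannot confirm that.

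The other unseen step is whether the neurons are still activated when propofol arrives, since mCherry shows only expression. That is unlikely to be a problem, because hM3Dq responses at this dose generally last for hours, comfortably spanning your test, and will be gone a week later.

I'd expect your mean difference to be a reasonable estimate of the effect of chemogenetically activating the transduced neurons at this propofol dose, with any ligand bias probably small and towards understating the shortening. Strictly, the confidence interval covers the combined effect of ligand and activation. To attribute it to the neurons alone, particularly if the shortening is small, run mCherry-only ChAT-Cre mice through the same crossover and subtract their mean difference. I'd expect that correction to be near zero.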